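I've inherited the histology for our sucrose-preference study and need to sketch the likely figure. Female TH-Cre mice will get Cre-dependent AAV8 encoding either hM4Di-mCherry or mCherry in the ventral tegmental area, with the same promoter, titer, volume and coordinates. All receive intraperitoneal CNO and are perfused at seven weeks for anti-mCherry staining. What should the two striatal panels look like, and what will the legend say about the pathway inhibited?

The panels share a color, but they show different molecules. One label is loose in the cytoplasm and the other is bound to a membrane protein. A loose label tends to outline a cell, whereas a bound one goes wherever the cell puts its carrier. Identical cells can therefore give different pictures.

With hM4Di as the carrier, some axons could be missing from the experimental panel. CNO acting in the midbrain could quiet them regardless. A legend based on that panel would claim a selective accumbens manipulation that we hadn't established.

I should be ready for fusion staining concentrated in ventral striatum and control staining that spreads more widely, even with similar midbrain expression. The antibody won't remove that gap. Trafficking is the probable explanation, though expression level and injection variability could contribute, and the evidence is too thin to predict a size. Faint dorsal fusion signal will mean little detectable receptor, leaving open how many dorsal projections could be inhibited.

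I'll include midbrain panels to check that the labeled populations match and to reveal any nigral spread. Striatal sections will be matched by level, stained together and imaged at one setting. I won't write "projecting predominantly to the accumbens" on the strength of the fusion. If the control label reaches dorsally, my legend will read: "Receptor staining was densest in the accumbens, but inhibition may have included dorsal striatal projections."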